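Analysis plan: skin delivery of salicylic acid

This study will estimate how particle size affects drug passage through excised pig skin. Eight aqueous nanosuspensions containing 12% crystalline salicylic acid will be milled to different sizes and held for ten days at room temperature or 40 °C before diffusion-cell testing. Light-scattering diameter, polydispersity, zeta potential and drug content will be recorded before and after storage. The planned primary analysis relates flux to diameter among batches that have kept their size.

Batches will qualify for the flux analysis only after optical microscopy. Undiluted, redispersed samples will be examined on wet slides at 200× and 500×, when fresh and again before dosing. Any needles longer than 2 µm will exclude a batch, with initial and storage failures reported separately.

A steady diameter is insufficient because light scattering can overlook sparse, settling crystals. The finest particles dissolve most readily and may feed needles fastest, especially when warm. Without this check, flux attributed to the smallest particles could come from partly recrystallised material, distorting the size relationship.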